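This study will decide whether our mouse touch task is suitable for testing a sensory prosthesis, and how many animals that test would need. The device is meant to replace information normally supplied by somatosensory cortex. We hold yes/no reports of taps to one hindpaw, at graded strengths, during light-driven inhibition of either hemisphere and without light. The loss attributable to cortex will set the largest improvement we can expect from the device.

Sample size will wait for new sessions interleaving contralateral, ipsilateral and bilateral inhibition. Contralateral inhibition can push reports toward "no" and ipsilateral inhibition toward "yes", so their gap could overstate the recoverable information and leave our test underpowered.

We will compare each condition's false alarms and psychometric slope with no-light trials. Because findings differ between laboratories, we will first verify that the opposing false-alarm shifts cancel bilaterally. Only then will the remaining bilateral slope loss enter the power calculation. It may be small enough that we need another task.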